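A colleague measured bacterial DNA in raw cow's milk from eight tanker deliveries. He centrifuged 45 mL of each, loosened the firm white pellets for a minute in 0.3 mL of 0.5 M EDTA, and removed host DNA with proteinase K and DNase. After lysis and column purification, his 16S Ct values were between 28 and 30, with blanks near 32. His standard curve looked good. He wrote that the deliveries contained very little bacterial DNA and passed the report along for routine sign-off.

Review: The preparation may account for part of the weak signal. Those firm pellets were cells packed in clotted casein. Although the EDTA dose may look ample, a short treatment at that stage does not match preventing the clot. The likely explanation is that surviving casein impedes proteinase K during depletion.

Please repeat with retained milk, moving EDTA ahead of the first spin. Stir 3 mL of 0.5 M stock (pH 8.0) and 2 mL TE into 45 mL milk. Centrifuge at 4 °C for 20 minutes at 13,000 × g, remove the fat, and verify that the pellet is free of curd before continuing.

Expect Ct to drop by up to about two cycles, equivalent to three or four times the signal at near-perfect efficiency. That matters for samples only two cycles from the blanks. A good curve from purified standards cannot reveal losses during preparation.

The expected gain is provisional, and timing has not been disentangled from dose or contact time. Run one delivery both ways in replicate, with fresh blanks and template dilutions, and report all eight using early addition.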